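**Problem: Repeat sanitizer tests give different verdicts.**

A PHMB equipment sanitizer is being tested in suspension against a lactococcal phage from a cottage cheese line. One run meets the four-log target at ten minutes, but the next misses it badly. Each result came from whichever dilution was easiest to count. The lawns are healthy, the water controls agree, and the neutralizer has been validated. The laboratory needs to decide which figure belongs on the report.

**Likely cause:** PHMB may be aggregating phages that remain infectious. Each aggregate yields one plaque, so groups of ten imitate a log of kill, and counts jump if the groups separate. Neutralizer controls miss this because they involve no exposure to active sanitizer.

**Action:** Withhold both figures and retest. Steps 4 and 5 decide what you can report.

1. In three independent trials, challenge at least 10⁷ PFU/mL in 1% whey with water and with several sanitizer strengths, including the label dose.
2. Withdraw samples before dosing and after 2, 10, 20 and 30 minutes. Dilute them at once 50-fold in neutralizer, keeping mixing and holding times constant.
3. Plate an unbroken tenfold series extending beyond the first expected blank. Convert each count separately, using PFU/mL = plaques × 50 ÷ (mL plated × dilution).
4. Compare adjacent dilutions plated at equal volumes. Of their combined N plaques, about N/11 belong on the more dilute plate, with standard deviation 0.29√N. Flag departures of several standard deviations.
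5. Compare successive times, and flag any rise larger than the water control's scatter.

**If either flag recurs:** State that inactivation cannot be quantified and that aggregation is suspected. Neither average the conflicting values nor select a favorable plate. Report the highest well-supported titer at ten minutes or later as minimum survival. If it exceeds one ten-thousandth of the control, the product misses the target regardless.

**If both checks pass:** Report log₁₀(control titer ÷ treated titer) as a PFU reduction, because stable aggregates remain possible.

**Confirmation:** Support for this explanation is limited and qualitative, and no dispersal treatment has been validated. Examine treated and untreated phage by electron microscopy before crediting kill. Whole particles in clusters point to aggregation, whereas empty heads and broken or detached tails show destruction. An unchanged protein gel is uninformative, since effective quaternary ammonium sanitizers also leave gels unchanged. Test further isolates before selecting a product, as their tolerance can differ by several logs.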